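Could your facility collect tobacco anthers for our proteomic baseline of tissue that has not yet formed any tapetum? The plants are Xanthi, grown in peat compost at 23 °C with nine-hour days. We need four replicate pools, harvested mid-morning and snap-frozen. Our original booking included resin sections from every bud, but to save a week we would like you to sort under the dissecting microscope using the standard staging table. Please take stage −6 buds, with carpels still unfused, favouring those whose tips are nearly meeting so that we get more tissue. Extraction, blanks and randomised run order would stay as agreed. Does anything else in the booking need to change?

Carpel shape is an external proxy for what is happening inside the anther, whereas the baseline is defined by the absence of an internal cell layer. With resin sections from every bud, a loose match between the two would cost only some rejected material. Without them, the identity of the sample rests entirely on that match.

The growth conditions are a modest concern. Short days and temperature can alter developmental timing, but sorting by morphology absorbs much of that variation. Consistent mid-morning harvests limit diurnal differences, snap-freezing limits degradation, and blanks and randomisation cover contamination and instrument drift. None of these reveals which cells went into the tube.

The preference for nearly meeting carpel tips matters more. It selects the oldest buds in stage −6, bordering on stage −5, at about the time when parietal cells are dividing to produce the wall layers, including the tapetum. Development is continuous, and carpels and anthers need not keep exact pace, so some of those buds could already contain early tapetal cells that a dissecting microscope cannot show. Their larger anthers would also contribute disproportionately to the protein. Since all four pools would share this bias, they could agree closely while describing the onset of tapetum formation, and extraction would destroy the evidence.

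Choosing younger buds reduces that risk at the cost of more dissection, but it does not establish where the boundary lies in these plants. Sectioning can do so without sacrificing much tissue, because the five anthers in a bud develop roughly together and one can stand for the rest. A week is a small cost beside repeating the collection and proteomics.

The booking should therefore specify earlier buds with clearly separated carpel tips, in greater numbers, and retain the resin sections. Fix one anther from each bud and snap-freeze the other four under the same label. Pool only buds whose sections show no tapetal layer or divisions initiating one, and if too few qualify, move the collection toward stage −7.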